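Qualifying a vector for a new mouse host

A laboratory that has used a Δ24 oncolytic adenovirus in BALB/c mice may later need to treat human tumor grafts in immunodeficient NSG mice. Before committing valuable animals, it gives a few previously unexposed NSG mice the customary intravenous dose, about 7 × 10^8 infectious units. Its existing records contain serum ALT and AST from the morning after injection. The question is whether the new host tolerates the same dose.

A verdict based on next-morning serum could approve a dose that makes the mice gravely ill two days later. That sample reflects the early response, which tracks capsid-associated death of Kupffer cells, the liver's macrophages. Injury linked to viral gene expression in the liver develops afterward and can require euthanasia. Some Δ24 vectors produce only the early rise in BALB/c mice, but that pattern cannot be assumed in another host.

Collect blood from treated and vehicle-injected NSG mice at about 12 hours and again at 48–72 hours. Keep both samples, because an early rise may be gone by the second. Measure ALT and AST for hepatocyte injury and LDH as a nonspecific sign of Kupffer cell death, comparing each with vehicle at the same time. Record particle dose as well as infectious units. Set humane endpoints beforehand, and follow weight and clinical signs through 72 hours.

Reports of late injury conflict, and whether strain or backbone is responsible remains untested. Check your combination by piloting 6, 12, 24, 48 and 72 hours.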